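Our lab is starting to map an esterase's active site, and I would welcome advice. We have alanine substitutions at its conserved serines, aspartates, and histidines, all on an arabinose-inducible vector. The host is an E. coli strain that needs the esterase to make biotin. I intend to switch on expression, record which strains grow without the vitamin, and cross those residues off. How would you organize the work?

You could cross off the nucleophile itself that way. Induction lifts expression some fiftyfold, and a barely active protein may then cover the cell's tiny biotin needs.

1. Use M9 agar containing antibiotic, 0.2% glycerol, and 0.05% vitamin-free Casamino acids.
2. Make three versions: one with 0.1 U/mL avidin, one with that avidin plus 0.02% arabinose, and one with biotin alone as a viability control. Include wild-type and vector controls throughout.
3. Most importantly, let the uninduced, biotin-free version decide, provided the wild type thrives and the vector fails. Introduce arabinose gradually only if the wild type requires it.
4. Shortlist every mutant that fails there, whether or not induction revives it. Evidence that nucleophile mutants can be revived is limited, and your induced plate will show how yours behaves.
5. If nothing fails, turn expression down with glucose or a lower-copy plasmid, and verify that the wild type still works.
6. Because unstable proteins also fail, purify the shortlisted enzymes and test them against the wild type at 3 to 100 nM. A single high concentration can conceal the defect again.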